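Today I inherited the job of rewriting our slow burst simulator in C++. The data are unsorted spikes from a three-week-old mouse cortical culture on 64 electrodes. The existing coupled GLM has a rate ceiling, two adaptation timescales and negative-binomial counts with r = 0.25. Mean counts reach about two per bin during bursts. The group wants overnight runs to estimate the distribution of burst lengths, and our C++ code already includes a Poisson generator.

My first thought is that less noise would mean fewer ignitions. But the excess variance, λ²/r, sits mostly inside bursts. At saturation, big counts achieve little, while consecutive zeros can extinguish activity. So Poisson with these weights should leave bursts frequent and stretch them, biasing the very thing we want. Sparse bursting is what I'd expect after a Poisson refit.

I'll preserve the distribution by drawing a fresh g from Gamma(shape 0.25, scale 4) per electrode and bin, then sampling Poisson(gλ). The amount of stretching isn't established, so I'll measure durations both ways.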